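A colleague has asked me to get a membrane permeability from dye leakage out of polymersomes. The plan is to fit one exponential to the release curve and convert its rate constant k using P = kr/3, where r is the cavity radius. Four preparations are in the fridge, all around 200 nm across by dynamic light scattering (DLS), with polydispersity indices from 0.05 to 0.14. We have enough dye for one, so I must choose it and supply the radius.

One rate constant stands for one radius only if the vesicles are similar in size. Small ones empty faster, so a broad preparation would give a blend of rates that I might blame on the membrane. My real first job is to establish the spread.

The 0.05 is tempting, but that index reflects slight curvature in an intensity-weighted correlation decay. It can overlook small particles and be pushed up by a few clumps. The 0.14 preparation could be the tighter one, and no fixed factor turns the index's square root into a width. All four stay in contention.

First, I will examine each by transmission electron microscopy. Small spheres could hold dye without having a cavity, and they scatter too weakly for a good vesicle fit to exclude them.

Second, I will obtain small-angle X-ray scattering at about 1% w/w. I need data below q ≈ π/R, roughly 0.03 nm⁻¹ here, where R runs to the membrane's middle. Several fringes would be encouraging. The minimum near 2π/T belongs to the membrane thickness T.

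Third, I will fit separate Gaussians for R and T, fixing the stabilizer's radius of gyration as Rg = √(contour length × Kuhn length/6). I must model smearing or drop affected points by the beamstop, since blurring mimics breadth. Multilamellar or aggregated samples would need another model.

Fourth comes the decision. Among preparations containing only vesicles, I will take the lowest σR/R, the relative standard deviation of the radius, and use r ≈ R − T/2. Near 15% is relatively narrow. If even the best is near 30%, the release model must include the distribution.

Finally, I will check 2(R + T/2 + 2Rg) against the DLS z-average, which tests size alone. Without X-ray access, I will measure several hundred vesicles by cryogenic electron microscopy before spending the dye.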